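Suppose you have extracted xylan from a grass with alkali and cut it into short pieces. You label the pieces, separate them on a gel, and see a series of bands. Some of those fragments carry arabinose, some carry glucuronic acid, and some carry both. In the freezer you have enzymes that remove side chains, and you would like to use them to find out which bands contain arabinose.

Most people add plenty of GH62, wait overnight and count the bands that move. That can undercount, because the enzyme is affected by neighbours as well as linkage. Put another arabinose or a glucuronic acid on the next xylose, and an ordinary arabinose may survive the whole incubation. GH51 can still take it off.

So ask three things about each side chain. How is it linked, is it capped, and is either neighbour decorated? Then give one aliquot GH62 and another GH51, and run them beside undigested sample and an activity control with isolated arabinose.

If both enzymes shift a band, think isolated arabinose. If only GH51 does, think crowded arabinose. If neither does, arabinose may be missing or capped. A suitable GH3 xylosidase tests for a xylose cap, though crowding might stop that too. Match the stripped backbone to a linear standard, and settle positions by NMR or tandem mass spectrometry.

Laboratories do not all see this pattern, so try your own enzymes on known isolated and adjacent substitutions first.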